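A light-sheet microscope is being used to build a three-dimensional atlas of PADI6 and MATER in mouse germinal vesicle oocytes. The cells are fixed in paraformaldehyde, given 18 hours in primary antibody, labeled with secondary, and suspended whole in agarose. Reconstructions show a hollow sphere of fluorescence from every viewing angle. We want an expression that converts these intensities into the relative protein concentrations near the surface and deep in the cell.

The 18 hours after paraformaldehyde fixation belong in that expression. Background-corrected intensity is roughly I = k × a × c, where k is optical efficiency, a is labeling efficiency, and c is antigen concentration at staining. With comparable optics across the cell,

R = mean cortical intensity / mean interior intensity ≈ A × C(t),

where A and C are the cortex-to-interior ratios of labeling efficiency and concentration, and t is time since fixation.

We want C(0). Long incubation aims to bring A toward one while assuming that C stays constant. Yet if slow penetration were the obstacle, more time would fill the center. For these lattice proteins, an hour labels the whole cytoplasm, whereas a night yields a ring, even when spent in antibody-free buffer. Elapsed time therefore biases R, probably through redistribution of incompletely fixed protein, though that is unproven. It follows that we should keep t short:

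1. Fix fresh cells for 30 minutes in 4% paraformaldehyde and wash.
2. Permeabilize for 30 minutes in 0.5% Triton X-100.
3. Wash three times, five minutes each, in PBS with 1% BSA and 0.5% normal serum.
4. Immediately apply primary for one hour at room temperature.
5. Wash, apply secondary for an hour at room temperature, wash, and mount that day.
6. Calculate R from unsaturated equatorial planes, excluding the nucleus. Expect about one.
7. Verify any cortical excess in paraffin sections or cryosections. A uniform tubulin co-stain cannot substitute, because tubulin is much less affected.

Any overnight pause belongs after the primary, in buffer at 4 °C. If long incubation is unavoidable, fixing in 10% neutral buffered formalin gives partial rescue, more for PADI6 than for MATER.

These premises rest on sparse evidence, other labs' findings are mixed, and one hour is not a proven optimum. Check whether R rises in your own cells when they wait overnight before staining.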